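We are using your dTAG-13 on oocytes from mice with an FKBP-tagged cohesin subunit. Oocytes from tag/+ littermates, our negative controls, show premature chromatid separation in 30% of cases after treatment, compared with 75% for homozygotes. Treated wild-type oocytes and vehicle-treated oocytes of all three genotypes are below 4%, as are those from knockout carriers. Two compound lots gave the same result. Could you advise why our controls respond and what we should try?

Your tag/+ oocytes are most likely responding on target. They contain tagged cohesin, which dTAG-13 degrades, so they are a partial depletion group. Your clean wild-type and vehicle results, together with two matching lots, argue against compound toxicity, a bad batch or a defect from the tag alone.

The knockout carriers differ because they build all their cohesion from wild-type protein and then keep it. In tag/+ oocytes, tagged and untagged complexes share that job from fetal S phase onwards. Cohesion is not appreciably rebuilt afterwards, so the wild-type allele cannot replace the links you remove. A less likely contribution is that untagged cohesin is lost along with neighbouring tagged complexes.

Heterozygotes do not respond this way in every system, so check the explanation in your line. Prepare chromosome spreads from all three genotypes after vehicle or roughly one and three hours of treatment, and stain for the tag and the total subunit or REC8. Include knockout carriers, since near-normal chromosomal levels would explain their protection. In tag/+ oocytes, expect the tag to disappear while about half the total signal remains. A much larger loss suggests either that the tagged form is overrepresented or that untagged protein is also removed. A blot of pooled oocytes can separate these by the roughly 12 kDa size shift, if material allows.

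For your next experiment, use treated wild-type littermates and vehicle-treated homozygotes as negative controls, since no cohesin is degraded in either. You can also treat homozygotes with the inactive analogue dTAG-13-NEG at the same concentration, which should leave cohesion intact. This is cleaner than rescue with a proteasome inhibitor, which itself blocks anaphase. Match maternal ages, because cohesion declines with age, and score blind with each female as a replicate.

We would keep your current dose, since lowering it to spare heterozygotes would probably leave homozygotes incompletely depleted. Report tag/+ as an intermediate group, because separation rising from under 4% to 30% to 75% with tagged allele number supports your conclusion.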